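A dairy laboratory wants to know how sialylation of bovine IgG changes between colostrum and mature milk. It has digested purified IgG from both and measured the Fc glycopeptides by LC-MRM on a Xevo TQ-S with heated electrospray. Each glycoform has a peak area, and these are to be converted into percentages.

Suppose N molecules of a sialylated glycopeptide elute, and a fraction f lose one sialic acid before mass selection. With equal response r, the parent area is P = rN(1 − f), while the smaller form gains D = rNf at the parent's retention time. Hence F = D/(D + P) estimates f, provided the native smaller form is chromatographically separated or a pure standard is used. Simple percentages therefore understate sialylation.

Now split the loss into s, during spraying and drying, and c, during passage through the cone region. Survival multiplies:

1 − f = (1 − s)(1 − c).

If c is nearly zero, F ≈ s throughout a cone-voltage ramp. The ramp is flat however large s is.

StepWave instruments can behave this way, so target s. Vary desolvation temperature, desolvation gas flow and the less influential capillary voltage together in a factorial design with replicated center points. Model F and P, and minimize F while keeping P adequate. Correct remaining response differences against released-glycan HILIC with fluorescence detection.

Evidence across peptides and sources is thin, so screen cone voltage and offset too.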